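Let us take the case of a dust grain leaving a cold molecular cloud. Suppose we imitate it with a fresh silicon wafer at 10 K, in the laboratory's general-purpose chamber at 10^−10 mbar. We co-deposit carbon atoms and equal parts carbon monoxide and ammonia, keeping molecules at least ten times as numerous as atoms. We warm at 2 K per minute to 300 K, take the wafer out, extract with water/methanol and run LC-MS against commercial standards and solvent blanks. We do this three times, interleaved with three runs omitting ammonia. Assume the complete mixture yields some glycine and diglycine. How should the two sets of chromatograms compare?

I know that LC-MS of amino acids grew up around biological extracts, where the analytes are soluble and far exceed the handling background. Glycine and diglycine will dissolve here, but the residue is tiny, so a fingerprint could rival it. Could contamination make both sets look alike? It would have to approach the real yield despite fresh wafers, and dirty solvent would show in the blanks. Handling might spoil one run, but it has no reason to follow ammonia through three interleaved pairs.

I also wonder about ammonia lingering in a shared chamber. At 10^−10 mbar, even the entire background delivers only roughly a monolayer in several hours, and ammonia should be a small fraction of that. This is little beside deliberate dosing, and old peptides on the walls are too involatile to migrate appreciably. The controls therefore have essentially no nitrogen, which both products require.

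I expect all three complete mixtures to give peaks at the standards' retention times, near m/z 76.04 for protonated glycine and 133.06 for diglycine. In the ammonia-free runs, those peaks should be absent or near blank levels, although other peaks may appear from carbon suboxide and related products reacting with the solvent.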